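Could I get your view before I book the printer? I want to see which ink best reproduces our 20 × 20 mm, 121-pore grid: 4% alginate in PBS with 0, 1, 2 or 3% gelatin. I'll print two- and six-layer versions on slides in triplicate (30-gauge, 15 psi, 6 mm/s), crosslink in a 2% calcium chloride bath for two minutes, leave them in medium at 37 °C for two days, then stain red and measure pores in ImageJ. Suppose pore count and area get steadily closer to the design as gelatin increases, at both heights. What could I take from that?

The step I'd look at first is the calcium bath, because it contracts alginate as well as setting it. The medium then works the other way, as sodium and phosphate draw out calcium and let the strands swell. A rough 10% change in overall length would shift pore area by about 20%, so your absolute areas won't be those that left the nozzle. However, every ink has the same alginate, PBS, bath and incubation, so much of that change is shared. To create your trend, it would have to vary strongly with gelatin and also change the pore count. With pores spaced roughly 1.8 mm apart, modest shrinkage or swelling is unlikely to do that, and junctions that have already flowed together are set that way by the calcium.

The gelatin isn't inert afterwards either. Calcium doesn't crosslink it, so at 37 °C it melts and partly leaches out. That could alter strand width a little, but the alginate network holds the shape by then, and losing gelatin from within it shouldn't open a tidy array of missing pores.

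Gelatin also thickens the ink, so at a fixed 15 psi and 6 mm/s you will probably deposit less material as its concentration rises. Thinner strands and reduced spreading would both improve the pores. This could be a substantial part of the benefit, but it is still a real advantage at your settings.

I'd book the printer. That result would show that adding gelatin improves reproduction of your grid at both heights, with 3% the best of those tested, under these settings and after two days in medium. It wouldn't establish that 3% is the optimum, or that it would still win if pressure were tuned for each ink. Keep ink temperature and time in the cartridge consistent, since gelatin's thickening depends strongly on both.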